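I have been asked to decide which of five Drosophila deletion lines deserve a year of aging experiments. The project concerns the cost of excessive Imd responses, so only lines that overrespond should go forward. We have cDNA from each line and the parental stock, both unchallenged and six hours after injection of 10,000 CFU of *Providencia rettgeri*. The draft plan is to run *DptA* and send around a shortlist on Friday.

My shortlist depends mostly on which transcript I measure. At this dose and time, Diptericins can miss the loss of a negative regulator entirely, so I could discard exactly the lines we want. They may already be fully induced, though that is unproven.

First, I will make *Attacin D* (*AttD*) the deciding readout. In this infection it depends on Imd alone and has room to rise. *DptA* can confirm induction, but it gets no veto.

Second, I will add *Defensin*, which receives both Imd and Toll input here. Losing a general restraint such as Pirk raises it, whereas losing Pickle, which represses Relish-only transcription, does not. If both transcripts rise, I will suspect general restraint. If only *AttD* rises, I will suspect selectivity. Either pattern earns a place.

Third, I will calculate ΔCt as target Ct minus reference-gene Ct, subtract the mean infected parental ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt). Each line's unchallenged samples will show any baseline differences.

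Fourth, I need to check the assay, because the evidence covers only two regulators and other labs' findings are mixed. I will infect a *pirk* mutant alongside its wild-type control. If *AttD* is no higher in the mutant, my negatives mean little, and I will try another transcript or a weaker challenge before dropping anything.

Fifth, if the project switches stimulus, I will choose again, looking for induction that disappears in *Relish* mutants and persists in *spätzle* mutants. Pathway dependence is not fixed. With mixed heat-killed *E. coli* and *Micrococcus luteus*, even *AttD* uses both pathways and can miss Pickle loss.

Finally, I will confirm candidates by rescue or over a deficiency, since a background mutation can alter one peptide gene's response. Friday's list will be provisional until then.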